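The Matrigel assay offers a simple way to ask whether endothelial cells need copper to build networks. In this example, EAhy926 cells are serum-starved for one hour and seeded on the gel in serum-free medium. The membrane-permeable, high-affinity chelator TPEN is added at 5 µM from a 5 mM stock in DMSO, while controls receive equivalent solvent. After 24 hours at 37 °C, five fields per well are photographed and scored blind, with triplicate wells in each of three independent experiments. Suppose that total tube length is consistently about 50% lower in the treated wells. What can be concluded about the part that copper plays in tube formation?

The interpretation depends on what else these conditions do to your cells. The DMSO comes to 0.1% and is matched, so it is an unlikely explanation. The gel and starvation are also shared, but leaving out serum matters in another way: it removes survival factors and most of the extracellular zinc that would otherwise buffer the chelator.

TPEN binds copper more tightly than zinc, but its zinc affinity is still roughly femtomolar, and it also binds iron. A preference for copper offers no selectivity once the chelator is in excess. At 5 µM, it should far exceed the available copper, leaving plenty to enter cells and strip their exchangeable zinc. Matrigel and some basal media supply a little metal, but you cannot count on that to saturate it.

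Zinc depletion by low-micromolar TPEN is a well-established trigger of apoptosis, and 24 hours without serum favours that outcome. Dying or retracting cells break network connections, so this could readily account for the whole 50% reduction. It would also be reproducible and absent from the solvent controls, just as a copper effect would be.

You can conclude that TPEN reduces network formation under these conditions, but not that copper is required. Zinc depletion with loss of viability is the likelier explanation. I would measure cell death and caspase activation on the gel, and image at around 4–8 hours as well. Then compare TPEN alone with TPEN premixed with equimolar zinc or copper. Copper rescue alone proves little, because copper occupies the chelator and so spares zinc too. Zinc-loaded TPEN can still take up copper by exchange, so rescue by zinc would point away from copper. To test copper directly, use tetrathiomolybdate or CTR1 knockdown, and look for a reversible network defect in cells that remain viable.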